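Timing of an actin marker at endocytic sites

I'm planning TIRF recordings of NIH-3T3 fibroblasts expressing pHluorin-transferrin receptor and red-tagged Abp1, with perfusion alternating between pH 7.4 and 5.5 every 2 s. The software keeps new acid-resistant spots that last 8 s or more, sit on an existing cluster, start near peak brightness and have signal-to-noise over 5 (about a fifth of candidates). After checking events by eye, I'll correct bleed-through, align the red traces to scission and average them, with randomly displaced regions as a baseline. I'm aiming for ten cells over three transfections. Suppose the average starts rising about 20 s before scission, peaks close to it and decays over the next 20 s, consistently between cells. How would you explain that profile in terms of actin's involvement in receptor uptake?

The detail that stands out is that only about a fifth of candidates reach the average. Could the filters be picking a special class of event with its own actin timing?

For that to change the interpretation, the rejected candidates would need to include many real scission events with quite different recruitment. Your criteria mainly establish that a spot is a newly closed vesicle. Persistence excludes noise, overlap with an existing cluster excludes passing endosomes, and starting near peak brightness is what you expect when cargo is suddenly sealed off from the acid. The signal-to-noise threshold will favour well-loaded vesicles, and the duration limit will lose some that leave or acidify quickly. However, none of the criteria uses the Abp1 signal, and acid protection sets time zero independently of it. Modest differences in cargo load give little reason to expect a different order of events, so I would take the profile at face value.

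Abp1 binds F-actin and is associated with branched, Arp2/3-generated networks. Your trace therefore indicates a brief, local burst of actin assembly coupled to vesicle formation. The rise from about 20 s before scission places assembly during late invagination and neck constriction. The peak means that the network is most abundant around the time the vesicle closes, within the roughly 4 s resolution of a full pH cycle. The decay reflects disassembly, together with movement of the vesicle out of the evanescent field. Bleed-through correction, the displaced-region baseline and agreement between cells support this being real recruitment at those sites.

This timing fits actin helping to push the pit inward, assisting dynamin-mediated scission and moving the new vesicle away. Whether uptake requires actin is a separate question, which you could address by measuring scission frequency after acute latrunculin treatment.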